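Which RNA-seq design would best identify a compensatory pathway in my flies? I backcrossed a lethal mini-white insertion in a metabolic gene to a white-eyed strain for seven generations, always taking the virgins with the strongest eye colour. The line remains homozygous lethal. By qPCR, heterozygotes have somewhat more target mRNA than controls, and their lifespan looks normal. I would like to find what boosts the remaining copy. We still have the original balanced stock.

Confirm that the allele is present before paying for libraries. Your starting chromosome may have carried two insertions, which could recombine apart in females. Eye pigment varies with insertion site and copy number, so always taking the strongest colour can retain an unrelated insertion and discard yours. That other insertion may be lethal too. Its line can even show increased target mRNA, so your qPCR does not demonstrate compensation.

1. Set up three PCRs: a junction reaction with one primer in the element and one in the adjacent gene, a reaction within the element, and an ordinary genomic control. Test your line, the original stock and the recipient strain.
2. Check that the original gives all three products and the recipient gives only the genomic one. If your line lacks only the junction product, its insertion is elsewhere and you must restart from the original.
3. On repeating the backcross, inspect same-age, same-sex flies in every generation. Found a separate line from every shade, however faint, and genotype the founders after breeding. Let the junction result decide which to pursue.
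4. Keep crossing until carriers produce just one pigmented shade, because a positive fly can hold both insertions. Genotype the finished line too.
5. Repeat the qPCR and lifespan comparison using wild-type siblings. A real heterozygote may lose only about a quarter of its transcript. Since ΔΔCt = −log2(expression ratio), a ratio of 0.75 is just 0.4 cycles, so plan on around six biological replicates, or more if your assay is noisy.

If RNA-seq still seems useful, compare verified heterozygotes with those siblings, adding any second-insertion line as another control.

The evidence for this problem is narrow, and why a wrong line would overexpress the target is unknown. Paler does not automatically mean correct. Closely linked or similarly coloured insertions can also escape sorting, so use insertion mapping or copy-number measurement to exclude them.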